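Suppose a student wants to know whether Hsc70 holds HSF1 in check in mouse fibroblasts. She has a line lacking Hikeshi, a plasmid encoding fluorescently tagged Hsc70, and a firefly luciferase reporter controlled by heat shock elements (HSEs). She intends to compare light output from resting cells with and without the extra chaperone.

**1. Why might this comparison mislead her?**

Hikeshi carries Hsc70 into the nucleus. In unstressed HeLa cells without it, EGFP-Hsc70 elevates the reporter signal unless a nuclear localization signal (NLS) is attached, whereupon it suppresses strongly. The elevation could involve either sturdier luciferase, an HSP70 client, or more transcription. She should watch for the same reversal in fibroblasts.

**2. How can she tell whether her plasmid is suitable?**

She should titrate it and a matched control vector, at equal total DNA, against HSE-driven and constitutive forms of the same luciferase. If the HSE signal falls relative to the constitutive one, ordinary overexpression will do. If both rise similarly, normalizing to the constitutive signal is worth attempting before a redesign. If the HSE signal still shows no relative fall, she should rely on NLS-Hsc70.

**3. What should decide her conclusion?**

Endogenous genes must agree with the reporter. With Hikeshi absent, she should include NLS-Hsc70 from the outset if she can, and conclude repression when luminescence and the Hspa1a and Dnajb1 transcripts all decrease.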